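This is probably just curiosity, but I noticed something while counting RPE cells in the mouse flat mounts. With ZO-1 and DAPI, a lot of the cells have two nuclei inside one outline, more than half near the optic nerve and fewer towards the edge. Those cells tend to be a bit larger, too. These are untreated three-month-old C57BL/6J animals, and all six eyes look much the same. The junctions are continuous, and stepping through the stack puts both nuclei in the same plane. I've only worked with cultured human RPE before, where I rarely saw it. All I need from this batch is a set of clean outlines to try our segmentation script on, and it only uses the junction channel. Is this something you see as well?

Yes, that's normal, and well described in mouse RPE. Binucleate cells commonly make up more than half of the central RPE in adults and become less frequent towards the periphery, just as you found. They arise mostly in the first couple of weeks after birth, when nuclei divide without the cell splitting, and they tend to be larger. Human RPE has far fewer, which fits your cultures. With continuous junctions and six similar eyes, there's nothing here to chase.

Go ahead and use the outlines, since a script that reads only ZO-1 won't care about the nuclei. Include both central and peripheral fields in your test, and make sure any maximum area filter keeps the larger cells. For cell counts, stick with outlines too, because counting nuclei would overestimate density, especially centrally.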